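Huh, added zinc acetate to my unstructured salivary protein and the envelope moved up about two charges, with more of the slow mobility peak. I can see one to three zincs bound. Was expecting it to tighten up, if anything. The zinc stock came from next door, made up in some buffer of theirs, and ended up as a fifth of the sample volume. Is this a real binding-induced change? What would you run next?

I wouldn't call it binding-induced yet. My best bet is next door's buffer, since a fifth of the volume is plenty to shift a disordered protein's envelope. Zinc stocks are often acidified to keep them dissolved, and dilute ammonium acetate barely buffers near pH 7. Their buffer may also bring salt. If your protein has oppositely charged regions holding it compact, salt can screen that attraction and open the chain, giving higher charges and more of the slow peak. A real zinc effect is possible, but one to three adducts can also form nonspecifically as droplets dry.

First, use the data you have to compare mobility profiles for zero, one, two and three zincs at the same charge state. If the zinc-free ions have shifted just as much, suspect the buffer. If the slow peak grows with each zinc, the metal is probably contributing.

Then I'd run these, keeping protein concentration, tip size and source settings matched:

1. Add their buffer alone at a fifth of the volume. If that reproduces the shift, you have your answer. Ask for the recipe, and check the pH of a mock mixture. If the pH holds, test for screening by raising your ammonium acetate to the same total ionic strength.
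2. Make fresh zinc acetate at about 10 mM in water, dilute it just before use, and titrate 0, 0.5, 1, 2, 5 and 10 equivalents into 5 to 10 µM protein at constant pH and ionic strength. A real effect should follow occupancy and level off.
3. Add EDTA, adjusted to your sample pH with ammonia, at about twice the zinc concentration. If the zinc comes off but the shift stays, that points to the buffer.
4. If the effect survives, try magnesium acetate at the same concentration to test for a general divalent ion effect. Including a reference protein that doesn't bind zinc will show how much adduction is nonspecific.

Even with clean zinc, the metal can alter charging, and more highly charged ions extend through Coulomb repulsion, so a slower peak needn't mean expansion in solution. Before claiming that, confirm it by diffusion NMR or SAXS. If the signal falls as you titrate, spin the sample and check for a pellet, because zinc readily aggregates some salivary proteins.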